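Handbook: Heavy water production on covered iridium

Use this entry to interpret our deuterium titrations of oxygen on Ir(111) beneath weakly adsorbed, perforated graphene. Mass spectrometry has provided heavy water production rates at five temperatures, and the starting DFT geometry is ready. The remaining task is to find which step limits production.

1. Compute the pathway with graphene fully relaxed, allowing it to slide.
2. Repeat with its starting x and y fixed, because its unknown lateral position can shift barriers by several tenths of an electronvolt. Leave z free, since freezing prevents lifting over adsorbates.
3. Include deuterium entry and water escape in both pathways, because transport may control production.
4. Solve separate kinetic models, scaling each step's forward and reverse constants together to learn whether the differences affect production.
5. Trust shared findings and report others as ranges, since either treatment could apply.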